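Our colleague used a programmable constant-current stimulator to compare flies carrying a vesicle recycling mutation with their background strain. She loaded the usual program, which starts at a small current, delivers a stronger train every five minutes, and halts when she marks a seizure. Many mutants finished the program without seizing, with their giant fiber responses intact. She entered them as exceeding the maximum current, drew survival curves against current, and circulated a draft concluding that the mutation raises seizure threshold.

The conclusion needs a second program that skips the weak trains. Whether a stimulator controls current or voltage, a fly reaching the last step has experienced all the earlier ones. Those trains can apparently suppress seizures across five-minute rests, to a degree that depends on genotype. Her survival curves assume that they do nothing.

She should randomize fresh flies of each strain between the original program and one beginning comfortably above the current at which responders typically seize. The maximum current, trains and rests should stay identical. She should then compare the strains' seizing fractions within each program by Fisher's exact test, and check whether each strain's fraction changes between programs.

If mutants resist both, lower baseline susceptibility is supported. If they seize readily from the high start, she should drop the threshold claim and the curves. A high-start group left mounted for the duration of the skipped steps would distinguish prior stimulation from waiting. Support for this effect comes from one laboratory, so her own comparison should decide the matter.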